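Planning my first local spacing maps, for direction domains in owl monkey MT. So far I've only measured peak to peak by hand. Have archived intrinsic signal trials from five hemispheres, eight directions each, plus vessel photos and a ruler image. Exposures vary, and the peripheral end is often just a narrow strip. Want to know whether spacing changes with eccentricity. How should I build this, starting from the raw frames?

I'd use local Morlet wavelets, checked against your hand measurements. Register the frames, divide each trial's response by its prestimulus baseline, reject artifacts and average by direction. That division handles brightness differences, though saturated pixels must go. Subtract opposite directions to get four difference maps, calibrate with the ruler, and mask vessels and unexposed cortex.

Smooth with a sigma near 50 µm and remove gradients broader than about three times your hand spacing, using identical settings throughout. Run wavelets at 12 to 16 orientations and about 20 wavelengths spanning half to twice that spacing. Average power over orientations and maps, then take the peak wavelength at each pixel, discarding values at the search limits.

The narrow strip is your main risk, because edge bias could mimic an eccentricity effect. Keep locations with roughly 80% of the wavelet envelope inside the exposure, and run synthetic patterns of constant spacing through each hemisphere's mask. Any trend that appears is artifact. Where the strip is under two cycles wide, measure peak distances along it, and do the same centrally for comparison.

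Eccentricity requires retinotopy, so without it, report position along MT's long axis as a proxy. Fit one slope per hemisphere and show all five, noting any from the same animal, since neighboring pixels aren't independent.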